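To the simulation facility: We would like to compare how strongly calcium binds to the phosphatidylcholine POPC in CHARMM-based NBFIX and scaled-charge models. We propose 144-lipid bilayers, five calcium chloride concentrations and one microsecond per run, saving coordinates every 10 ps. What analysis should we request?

Thank you for the details. Your bound species will be mingled with an unbound one, and any view that collapses dimensions tends to count both as incorporated. Microscopists see this in projected images of cell layers, where a labelled cell lying above the layer appears to be one of its members.

Our default output, density along the membrane normal, is such a projection. It merges lipid-coordinated calcium with hydrated calcium at equal depth. Since NBFIX suppresses the contact itself, its profile on POPC can resemble the scaled-charge one despite far less binding, and you would miss most of the difference.

Please request direct contact counts, with profiles as support. We will count distinct ions within 0.325 nm of any phosphate or ester carbonyl oxygen, average over frames and divide by all 144 lipids. We will plot this against bulk concentration, taken as 55.5 M times the ion-to-water ratio farthest from the bilayer. Tell us if you add phosphatidylserine, because its carboxylate oxygens must be selected too, and weaker NBFIX binding can no longer be assumed.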